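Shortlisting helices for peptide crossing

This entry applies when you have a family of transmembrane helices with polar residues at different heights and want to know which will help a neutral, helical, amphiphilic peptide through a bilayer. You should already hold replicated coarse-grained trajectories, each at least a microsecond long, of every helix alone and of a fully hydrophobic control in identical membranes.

Polar residues at the midplane aid crossing by displacing lipid tails without admitting water, so hydration alone misorders these families.

1. Average the tail beads in a helix-centered cylinder of radius 2.0 nm, spanning ±0.5 nm about the midplane, to capture dry disruption.
2. Rank by control minus design, checking replica errors because differences are small.
3. Settle close calls by water count (radius 2.5 nm, ±2.0 nm), since wet disruption also helps.
4. Verify the leaders and the wettest helix by free-energy calculation, because findings differ among laboratories.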